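A glycosylase assay measures DNA repair activity by letting nuclear extract act on a little damaged DNA fixed in a well. Purified enzyme performs well, yet adding more extract can lower the signal. Other proteins in the extract probably coat the DNA and keep the enzyme away.

In sequencing library preparation, the enzyme mix USER II opens hairpin adapters. It cuts free adapter readily, but cuts little product in a finished, heated ligation unless that product is first purified. Some unidentified leftover probably inhibits it.

In both cases, the clean control succeeds while omitting the substances that surround the real target.

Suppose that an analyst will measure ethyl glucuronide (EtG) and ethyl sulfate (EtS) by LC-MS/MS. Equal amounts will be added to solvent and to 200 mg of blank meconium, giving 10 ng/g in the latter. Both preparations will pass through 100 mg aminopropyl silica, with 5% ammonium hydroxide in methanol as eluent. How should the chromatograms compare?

The solvent preparation corresponds to the purified enzyme or free adapter, and should give over 95% recovery. The meconium corresponds to the crude mixtures, and will show large interferences. Its analyte peaks will probably be weaker, which could be mistaken for poor extraction. No enzyme is involved here, and the likely point of interference is ionisation.

The remedy rests on a particular property of aminopropyl silica. With acetonitrile in place of methanol, ammonia elutes EtS but leaves EtG and the impurities bound, plausibly through hydrophilic interactions. These can then be separated by acid strength.

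Wash the loaded cartridge with methanol, dry it, and collect EtS with 1 mL of 5:95 ammonium hydroxide (25% stock)/acetonitrile. Remove impurities with 1 mL of 1% formic acid in methanol, followed by 1 mL of methanol. Dry for three minutes, then collect EtG in a second vial with 1 mL of 3% formic acid in methanol. Combine the fractions only after evaporation.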